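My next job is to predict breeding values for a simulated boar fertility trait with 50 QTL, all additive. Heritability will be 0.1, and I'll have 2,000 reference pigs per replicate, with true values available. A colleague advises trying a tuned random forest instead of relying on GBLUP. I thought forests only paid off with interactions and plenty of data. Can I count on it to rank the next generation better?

Yes. In simulated pigs with about 50 QTL, a tuned forest is more accurate than GBLUP without any interactions. My small reference set and low heritability widen that advantage. It would be gone at 100 QTL, and I'd want GBLUP for thousands, but my count is fixed at 50.

I'll tune leaf size and markers per split on a spare replicate, then fit both models to the rest. I'll report the paired difference in their correlations with next-generation true values, with its standard error, and rank the boars using the forest.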